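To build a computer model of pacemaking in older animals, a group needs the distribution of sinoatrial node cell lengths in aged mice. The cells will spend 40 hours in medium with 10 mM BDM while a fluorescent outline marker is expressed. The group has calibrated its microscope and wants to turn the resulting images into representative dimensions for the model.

Mean length equals f × spindle length + (1 − f) × rounded length, where f is elongated cells divided by all cells. Selecting handsome cells conceals f. In BDM, as without an uncoupler, adult mouse cells shorten and f falls, though a few look untouched. Therefore use 20 µM (S)-nitro-blebbistatin, which preserves both. About 6.5 µM blebbistatin preserves length but lowers f slightly. Labs' findings are mixed and aged cells may differ, so check f and midline length in random wide fields at 0 and 40 hours, alongside unsupplemented controls.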